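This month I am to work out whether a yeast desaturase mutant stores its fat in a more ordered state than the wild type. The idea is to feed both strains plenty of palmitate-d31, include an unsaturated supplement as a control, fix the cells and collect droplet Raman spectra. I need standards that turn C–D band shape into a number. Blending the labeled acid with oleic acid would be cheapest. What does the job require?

Saturated loading is what should make me careful. In fixed HeLa cells it produces ordered droplets that the acid blends cannot match at any ratio, however nicely their spectra shift. Were patchy mixing responsible, I'd have the same defect in my own spots.

The phospholipids DOPC and DPPC-d62, at ratios of 0–8, account for almost the entire HeLa range, with loaded droplets looking like nearly neat DPPC-d62. Whether that carries over to yeast is something I have to find out.

So I'll dry both series at 0, 1, 2, 4 and 8 and sample several positions per spot at my imaging temperature. I want the positions to agree, and my most saturated and most unsaturated samples to overlay closely, give or take a small overshoot at the ordered end.

After that come half-unit phospholipid steps, roughly ten positions each, normalization across 2000–2300 cm⁻¹, and interpolation. Fitting reference plus background and a straight baseline gives me an order index, not a composition. Anything past the ends gets logged as out of range.

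I'm ordering both phospholipids today and running the overlay before comparing strains.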